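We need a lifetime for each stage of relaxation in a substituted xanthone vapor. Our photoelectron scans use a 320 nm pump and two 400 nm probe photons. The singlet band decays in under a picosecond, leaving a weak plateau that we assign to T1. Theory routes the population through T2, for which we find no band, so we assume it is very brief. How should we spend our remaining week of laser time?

Most people would first take finer delay steps, but those cannot reveal a state the probe cannot ionize. T2 could be slow and invisible, because ionization usually preserves the existing hole.

Match every state to the cation sharing its hole, especially triplets lacking a low-lying singlet counterpart. At each state's geometry, subtract the energy needed to reach that cation from your 6.2 eV. A negative or marginal remainder suggests, without proving, a blind spot. In that case, spend the week on extreme-ultraviolet probing or transient absorption at 320 nm excitation, labeling solution lifetimes as such.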